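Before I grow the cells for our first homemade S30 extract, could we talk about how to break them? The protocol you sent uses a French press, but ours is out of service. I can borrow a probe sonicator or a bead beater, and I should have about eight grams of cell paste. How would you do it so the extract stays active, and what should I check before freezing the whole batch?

Borrow the sonicator, which makes good E. coli extract if you keep it cold.

- Resuspend at 1 to 1.3 mL of S30 buffer per gram.
- Sonicate 1.5 mL portions in ice water with a 3 mm tip, at 30 to 50% amplitude, 10 seconds on and 20 off, without foaming.
- Try roughly 300, 550 and 800 joules first, keeping the remaining paste at −80 °C.
- Clarify, run off and dialyse as in the protocol.

Before committing the batch, look for about 25 to 40 mg/mL protein and test GFP or luciferase expression across 6 to 16 mM magnesium, including a no-DNA control and a freeze-thawed sample. Choose by activity, then process the rest in identical volumes, since settings don't scale directly. Flash-freeze single-use aliquots.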